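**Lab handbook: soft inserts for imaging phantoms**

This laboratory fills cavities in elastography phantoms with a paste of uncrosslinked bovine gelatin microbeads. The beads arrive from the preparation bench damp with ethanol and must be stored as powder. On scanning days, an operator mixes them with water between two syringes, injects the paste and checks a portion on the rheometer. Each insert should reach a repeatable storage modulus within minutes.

1. Dry a thin layer in ventilated air at atmospheric pressure, 25 °C and about 25% relative humidity for 24 hours. Drying determines how fast beads take up water, and only hydrated surfaces bond during mixing.
2. Bottle the powder once its weight stops changing. Do not finish it under high vacuum, which can slow wetting without any heat and leave freshly mixed inserts too soft.
3. Time the absorption of a 20 µL water droplet, aiming for about one second. A thoroughly dry powder can still wet poorly.
4. Give vacuum-dried or slow-wetting stock 60 minutes in its mixing water first, so that it hydrates before being sheared.
5. Mix 400 mg with 1.6 mL of water at 25 °C for 100 cycles, one per second. Keep bead size and trapped air consistent, because both strongly affect stiffness.
6. Read the modulus immediately between parallel plates at 25 °C, 1 Hz and 0.5% strain, so that sessions are comparable.
7. Check each new gelatin with three soaked and three unsoaked samples, because the drying guidance comes from porcine material only. Higher stiffness after soaking means that the batch needs the wait.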